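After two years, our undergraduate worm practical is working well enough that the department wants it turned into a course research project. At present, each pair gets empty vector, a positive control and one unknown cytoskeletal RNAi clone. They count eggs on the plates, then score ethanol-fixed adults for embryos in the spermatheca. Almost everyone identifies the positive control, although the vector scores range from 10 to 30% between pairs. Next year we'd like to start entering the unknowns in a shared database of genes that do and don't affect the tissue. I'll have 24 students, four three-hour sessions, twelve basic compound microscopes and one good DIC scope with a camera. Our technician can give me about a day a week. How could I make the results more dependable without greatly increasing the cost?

I'd test fewer unknowns, perhaps four, with three pairs independently scoring each blind. Your vector spread could be sampling noise alone if pairs count 20 to 30 worms.

- Have the technician sequence the clones, prepare coded plates and synchronize worms, since occupancy changes with age.
- Use session one to practise on reference slides, agreeing how to distinguish spermathecal from uterine embryos.
- Run independent RNAi batches in sessions two and three, with each pair scoring 50 adults per condition, including both controls.
- Use session four for repeats and DIC confirmation, saving photographs.

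Set control limits beforehand, and require hits to exceed same-day vector in both batches. Enter raw counts in the database, and label negatives "unresolved", since the knockdown may have failed, or crawling may help a weak spermatheca empty. As time allows, have the technician film ovulations in at least five bead-immobilized worms per negative, alongside vector. If those look normal too, enter "no defect detected by feeding RNAi".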